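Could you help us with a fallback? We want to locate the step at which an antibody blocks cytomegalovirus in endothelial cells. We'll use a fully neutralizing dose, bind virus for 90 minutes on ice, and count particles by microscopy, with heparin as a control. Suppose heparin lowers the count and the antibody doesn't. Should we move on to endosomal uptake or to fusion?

Most people would suspect too little antibody, but your dose neutralizes. I would question something else, which is that both of your options dismiss a whole stage on the strength of its least demanding part. When a test asks less than the real task does, defective things pass it. A small engineered protein can be folded and heat-resistant yet barely bind its target, possibly because its helices are misaligned, so its stability says too little.

Likewise, your virus may pass on ice merely by catching on heparan sulfate, without being able to grip its receptor. Heparin shows only that you can detect that first contact. You could overestimate attachment and spend months seeking the whole effect downstream.

Try binding at 37°C next. An unchanged cold count does not exclude an attachment block, because an inhibitor can leave it intact and still halve what warm cells retain. This is known for just one inhibitor, and its cause is unproven. Add treated virus directly at 37°C for 20 minutes, change to medium containing antibody, and fix after 100 more. Count all particles, and use separate capsid and envelope labels to score penetration. If totals fall, check for degradation with an early time course. If they hold while the penetrated fraction drops, go on to uptake and fusion.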